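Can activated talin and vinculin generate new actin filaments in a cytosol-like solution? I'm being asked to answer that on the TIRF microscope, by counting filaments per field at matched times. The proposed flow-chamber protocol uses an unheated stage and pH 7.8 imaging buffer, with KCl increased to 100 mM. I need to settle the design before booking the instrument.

The stage temperature and buffer pH have to change along with the salt. In pyrene assays at 20 °C and pH 7.8, this pair's nucleation is lost by 75 mM KCl, but at 37 °C and pH 7.0 it strongly stimulates polymerization in 100 mM. Sparse fields on a cool stage could therefore make me dismiss it wrongly.

I'll hold the chamber at 37 °C, with 100 mM KCl and the buffer set to pH 7.0 at that temperature. My positive control will be 25 mM KCl at 20 °C and pH 7.8, where the pair is known to increase filament numbers. Each condition gets four chambers: actin only, plus talin, plus vinculin and plus both. I'll compare counts within conditions, because actin's own assembly is faster in the warm one.

I can't assume the warm counts will rise. The known recovery is a bulk signal that could also reflect elongation or fragmentation, so I'll watch for breakage as I count. If the control fails too, I'll check the proteins and their activation. I'm booking the heated stage, and I'll claim nucleation there only if the pair produces extra new filaments.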